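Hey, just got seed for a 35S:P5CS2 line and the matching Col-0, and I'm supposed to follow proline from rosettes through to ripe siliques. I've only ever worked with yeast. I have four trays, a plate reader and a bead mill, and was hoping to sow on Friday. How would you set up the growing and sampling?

Friday works. Sow on damp compost, cover, and chill at 4°C for three days, then grow at 22°C with 16 hours of light.

- Mix both genotypes in every tray, thin to one plant per pot and uncover after a week. Water evenly, since drought raises proline.
- Sample rosettes around week three, flowers at five to six, green siliques at seven and ripe ones at nine, before they shatter.
- Take six fresh plants per genotype per stage, always at the same hour. Weigh and freeze 20 to 50 mg, using dry weight for comparisons across stages.
- Freeze spares for qPCR, since 35S:P5CS2 can go silent around flowering. Salt may restore floral proline, so if you need it high, water one tray with 100 mM NaCl twice weekly from flowering onset. Analyze that tray separately, against its own Col-0.
- Mill, extract in 3% sulfosalicylic acid and assay with acid ninhydrin at 520 nm against proline standards. Toluene attacks polystyrene plates.

Before sowing, ask whether the line is homozygous. Otherwise, genotype the seedlings.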